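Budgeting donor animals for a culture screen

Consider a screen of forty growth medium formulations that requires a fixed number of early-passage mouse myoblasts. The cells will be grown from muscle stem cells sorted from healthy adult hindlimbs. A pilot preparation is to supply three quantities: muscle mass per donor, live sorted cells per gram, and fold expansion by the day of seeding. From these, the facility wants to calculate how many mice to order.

The number of donors follows from a simple relation:

Donors = cells required ÷ (grams per donor × live cells per gram × net fold expansion).

Two terms in the denominator depend on how the cells are isolated. Muscle dissociation triggers p38 and JNK activity in the stem cells, and supplying the inhibitors SB202190 and SP600125 throughout the procedure increases both recovery and later expansion, while also improving survival. A conventional pilot lowers both terms together and commits the facility to more animals than it needs.

The pilot and all production runs should therefore use a working concentration of 10 µM SB202190 with 2.5 µM SP600125. Muscle is first harvested into HBSS/BSA at one tenth of that concentration. It is minced and digested at 37 °C in 2 mg/mL collagenase A and 3 mg/mL dispase II, with inhibitors at the working concentration. After 20 minutes the fragments are left to settle, and 1 mL of the upper phase is moved to ice-cold HBSS/BSA with the same inhibitor content. The fragments receive 1 mL of fresh, inhibitor-containing enzyme solution for a further 20 minutes, and the fractions are pooled. Red cell lysis, staining and sorting take place at the working concentration, and washes at one tenth. Expansion then proceeds without drugs.

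The purchasing list should specify both compounds by name. Their benefit may arise partly outside p38 and JNK, so other inhibitors of those kinases cannot be assumed equivalent.

An untreated pilot cannot simply be corrected by a fixed factor. Although it leaves only about half the proportion of cells dividing at 48 hours, that figure does not translate directly into final cell numbers. Measure yield and expansion with both inhibitors in the isolation, enter those values in the formula, and round the order upward with a margin for variation between donors.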